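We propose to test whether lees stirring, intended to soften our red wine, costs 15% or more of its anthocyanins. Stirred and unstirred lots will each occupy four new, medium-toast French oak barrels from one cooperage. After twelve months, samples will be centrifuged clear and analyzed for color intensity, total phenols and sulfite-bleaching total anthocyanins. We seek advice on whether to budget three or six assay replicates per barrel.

Review: Haze from the stirred lees would be the usual objection to absorbance measurements, but centrifuging answers it.

The replication question turns on something else, which is that the main endpoint is a gap between two measured values. As such a gap narrows, ordinary differences between experimental units loom larger within it. Measuring a unit repeatedly only establishes its own peculiar value more exactly.

The units here are barrels, and the values are total pigment color and scaled sulfite-resistant color, which converge as pigment polymerizes. This is probably why year-old barrels from a single cooperage can have an anthocyanin coefficient of variation (CV) of 30–50% while phenols and color intensity vary by only 3%. With four per treatment, a true 15% loss would usually be missed, and stirring pronounced harmless.

Keep three replicates, since even a noiseless assay would only bring a CV of 37% down to 36%. The shortage is in barrels. For 80% power at 5% significance, each treatment needs 2 × (2.8 × 37/15)², or about 96.

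Spend the savings on a pilot before fixing the design. Take wine from individual year-old barrels already in the cellar, and run the proposed assay beside HPLC or the pH-differential method. In other wines these can yield CVs of only 3–10%, an unexplained advantage with little data behind it. If yours comes out near 10%, switch methods and budget about eight barrels per treatment. Otherwise, accept a much wider anthocyanin interval, or make color intensity the primary endpoint if visible color is what matters.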